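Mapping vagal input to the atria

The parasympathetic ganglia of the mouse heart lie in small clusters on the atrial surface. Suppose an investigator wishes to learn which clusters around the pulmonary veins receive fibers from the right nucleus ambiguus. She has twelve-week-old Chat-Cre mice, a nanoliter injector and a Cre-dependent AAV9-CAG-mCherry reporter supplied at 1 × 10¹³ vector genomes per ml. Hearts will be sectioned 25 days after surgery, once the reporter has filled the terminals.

She should first dilute the stock tenfold in cold sterile PBS, to 1 × 10¹² per ml. She then injects 50 nl at each of three positions, about 300 µm apart along the nucleus, and later reveals the terminals by immunostaining. Concentrated virus seems sensible for long axons, but in the ventrolateral medulla it can make apparently recovered mice suddenly ill two to three weeks later, ahead of tissue collection. Because the lower dose is an empirical starting point, she should first follow a few animals daily through all 25 days.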